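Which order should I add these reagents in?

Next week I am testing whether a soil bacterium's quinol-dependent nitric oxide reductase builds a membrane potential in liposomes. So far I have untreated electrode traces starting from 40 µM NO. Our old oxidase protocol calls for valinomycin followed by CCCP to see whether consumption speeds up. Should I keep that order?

Either order leaves valinomycin in the chamber, where it may inhibit your reductase enough to hide the acceleration. How widely this happens is uncertain, so compare each ionophore, and the pair, against solvent using enzyme in detergent. Any slowing there is direct inhibition.

If CCCP is harmless at about 10 µM, give fresh liposomes CCCP alone. Let treated and untreated runs consume all their NO, then divide the treated slope by the untreated slope where each crosses, say, 8 µM. Near 40 µM, NO itself can selectively depress the uncoupled rate and understate the stimulation.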